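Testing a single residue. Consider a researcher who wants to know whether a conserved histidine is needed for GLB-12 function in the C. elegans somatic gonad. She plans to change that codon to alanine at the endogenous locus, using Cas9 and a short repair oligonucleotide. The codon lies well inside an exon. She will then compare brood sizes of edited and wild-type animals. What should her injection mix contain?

A phenotype speaks to a protein's function only if the protein is expressed in the right cells. For glb-12, this becomes a concern when a cDNA or sensor is placed between the gene's flanks on an extrachromosomal array. Somatic gonad expression then requires the native introns, which can be co-injected as short PCR products.

Here, however, the change is made in the chromosomal gene. Every native intron and both flanks remain where they were, so intron fragments would have nothing to replace.

The ordinary editing procedure applies. Choose a guide that cuts close to the codon, and design the repair oligonucleotide so that the edited allele resists recutting while the splice sites stay intact. Inject young adults, screen their progeny by PCR, and sequence across the site. Recover independent alleles, outcross them, and count broods from homozygotes alongside wild-type controls of the same age at the same temperature.

Her mix should contain Cas9, guide RNA, the repair oligonucleotide and her usual screening marker, with no intron fragments.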